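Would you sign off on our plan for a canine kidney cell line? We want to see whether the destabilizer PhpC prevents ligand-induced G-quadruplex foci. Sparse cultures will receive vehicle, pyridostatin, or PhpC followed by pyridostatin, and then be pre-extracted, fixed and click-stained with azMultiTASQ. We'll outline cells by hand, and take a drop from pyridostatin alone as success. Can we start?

Epithelial cells are often hard to segment, but sparse cultures and manual outlines take care of that. My hesitation is that you'll infer a change in response from two endpoints. That works only if the pretreatment leaves the starting value untouched, because a higher start can make up for a weaker response.

Should PhpC add foci in your cells, you could record failure when it had largely stopped pyridostatin from acting. In cancer cells prepared this way, PhpC alone can boost counts about 1.5-fold in the nucleus and 4.5-fold in the cytoplasm. No one has established why, so for dog cells this is only a suspicion.

To find out, include cultures given just 20 µM PhpC for five hours in each experiment, and report them against vehicle. Give the combination the same exposure, adding pyridostatin after the first hour, initially at 2 µM. Then redefine success for each compartment: the rise from PhpC alone to the combination should be smaller than a clear rise from vehicle to pyridostatin, whether you divide or subtract.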